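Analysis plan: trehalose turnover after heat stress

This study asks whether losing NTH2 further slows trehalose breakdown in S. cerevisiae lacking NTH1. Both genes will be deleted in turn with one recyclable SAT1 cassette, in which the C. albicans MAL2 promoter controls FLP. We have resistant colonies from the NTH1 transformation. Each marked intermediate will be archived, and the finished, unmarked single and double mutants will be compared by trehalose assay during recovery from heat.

The comparison depends on recovering correct intermediates, so every strain that must retain the cassette will be propagated on selective plates. Routine overnights in nourseothricin broth are unsuitable. S. cerevisiae carrying this construct grows badly in them, and true deletions could be thrown away. Leaving out the drug risks a mixed archive, since glucose does not fully silence this promoter.

1. Transformants and their parent will be streaked on YPD agar with 10 or 75 µg/mL nourseothricin for two to three days at 28–30 °C. We will adopt a concentration that blocks the parent while transformants grow well.
2. One colony per clone will be spread over about 2 × 2 cm of fresh selective agar and grown for one to two days.
3. Cells will be scraped into 15% glycerol for storage at −80 °C and into water for DNA. Stocks will be revived on selective agar.
4. Both junctions will be confirmed by PCR. Mixtures also pass that test, so flanking primers will be used to seek the shorter excision product. Retention will be estimated from equal plated volumes, as selective colonies divided by colonies on plain YPD.
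5. Verified clones will be grown overnight in drug-free YP-maltose at 28 °C and plated on YP-maltose for three days. Sensitive colonies will be identified on YPD with and without 10 µg/mL nourseothricin, and excision confirmed by PCR.
6. These steps will be repeated for NTH2, and both loci rechecked.
7. Trehalose will be expressed as a fraction of its level at the end of heating. Rates of decline will be compared between genotypes, with independently derived clones as replicates.

The broth problem is known only qualitatively, from W303, and ongoing excision is its probable but untested cause. Weak liquid growth of an intermediate will therefore justify neither excluding it nor inferring a trehalase phenotype.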